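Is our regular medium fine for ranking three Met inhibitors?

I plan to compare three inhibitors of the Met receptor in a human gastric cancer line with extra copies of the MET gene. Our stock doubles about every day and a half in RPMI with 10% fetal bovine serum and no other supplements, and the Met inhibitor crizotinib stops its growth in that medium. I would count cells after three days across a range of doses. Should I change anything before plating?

Best answer: No, your medium suits the job.

Medium becomes a problem when cells need hepatocyte growth factor (HGF), the ligand that activates Met, and don't get it. In one Met-amplified line from a recurrent mouse mammary tumor, the cells stall without added HGF even in serum, which can leave an inhibitor too little growth to suppress. Labs report different results on this, so anyone with an uncharacterized line should compare growth and drug response with and without HGF.

Your description already supplies the answer. Your cells multiply without added HGF, and a Met inhibitor stops them under those same conditions. You therefore have both growth to measure and a visible drug response.

Seed replicate wells and take a starting count. Run each dilution series alongside a solvent control, keeping the solvent concentration equal throughout. After three days, calculate doublings as log2(final count/starting count). Rank the compounds by the concentration that halves the control's doublings, and do the whole experiment in your regular RPMI with serum.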